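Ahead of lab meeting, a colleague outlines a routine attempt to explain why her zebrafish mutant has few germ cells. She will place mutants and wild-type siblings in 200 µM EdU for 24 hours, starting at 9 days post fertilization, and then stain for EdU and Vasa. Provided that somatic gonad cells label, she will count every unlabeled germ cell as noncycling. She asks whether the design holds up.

The somatic control cannot support that interpretation. It confirms that EdU entered and detection worked, but multiplying germ cells can still stay blank, making both genotypes look quiescent.

Labs get different results, so she should first try her soak on wild types from day 10 to 11, counting germ cells in untreated siblings on days 10 and 12. Reliable germ cell labeling would justify keeping EdU. If numbers grow and only soma labels, she should compare genotypes by germ cell counts and phospho-histone H3 staining of unexposed, closely age-matched larvae.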